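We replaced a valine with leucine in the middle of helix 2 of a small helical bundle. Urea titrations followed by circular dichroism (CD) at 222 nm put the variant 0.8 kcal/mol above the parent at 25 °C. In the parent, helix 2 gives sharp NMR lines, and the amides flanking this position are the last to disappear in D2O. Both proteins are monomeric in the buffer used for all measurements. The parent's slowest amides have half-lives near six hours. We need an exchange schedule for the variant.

1. Locate the substitution on the parent's protection map, because this decides whether CD can guide the schedule. A two-state CD fit can overstate the global gain when a change steadies a helix that frays independently of the core. Here the flanking amides are the last to exchange, so the site belongs to the core and the usual prediction applies.

2. Calculate the expected slowing as exp(ΔΔG/RT) = exp(0.8/0.593), or about fourfold. Stabilizing the core makes its opening rarer, so plan for half-lives near 24 hours.

3. Record serial two-dimensional spectra from about 1.5 to 18 hours for the parent and 6 to 72 hours for the variant, with an initial reference for each. These windows span a quarter of a half-life to three half-lives and define both decays well.

4. Fit the rates and calculate protection factors, PF = k_intrinsic/k_observed, to account for each amide's chemical exchange rate.

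5. Report ΔΔG = RT ln(PF_variant/PF_parent) from the most protected amides, since they track global opening. This assumes that closing outpaces chemical exchange (EX2). Expect agreement with CD, and apply no discount.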